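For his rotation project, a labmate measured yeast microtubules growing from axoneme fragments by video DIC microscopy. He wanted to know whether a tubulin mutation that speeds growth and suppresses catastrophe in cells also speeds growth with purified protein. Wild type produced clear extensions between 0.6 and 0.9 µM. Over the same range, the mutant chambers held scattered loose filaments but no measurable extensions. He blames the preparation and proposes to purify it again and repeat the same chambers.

A fresh preparation may well fail in the same way. Axonemes serve as seeds, so they share the limits of any seeded assay: there must be enough tubulin to extend them, but not so much that it assembles on its own. The cellular behavior and loose filaments suggest that the mutant has crossed the upper limit. Spinning down a warmed reaction without axonemes would help check for polymer or aggregates.

The most useful change is to go lower with the protein he already has. Keeping a wild-type chamber to confirm the working range, he should step pure mutant down from 0.6 to around 0.1 µM. The steps should be close enough to catch a narrow window. A shift of about threefold is plausible, which would put good mutant growth where wild type gives none.

Once he finds growth, he should record several concentrations and use spare chambers for independent repeats. He should then regress speed on total concentration, v = kC − b, keeping plus and minus ends separate. With separate windows, the comparison rests on k: twice the slope means twice the apparent on-rate. The apparent critical concentration b/k can fall far below any usable loading, so it should not set his next dilution.

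If the whole series fails, he can use half mutant and half wild type, at 0.3, 0.375 and 0.45 µM each. The references are pure wild type at 0.6, 0.75 and 0.9 µM, plus a control at 0.45 µM. An inert mutant would leave each blend acting like its wild-type half, so growing blends and an empty control show a contribution.

Experience with such blends is very limited, and one ratio describes only that mixture, since effects may not scale linearly. If it also fails, he could try less mutant, although that remains untested.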